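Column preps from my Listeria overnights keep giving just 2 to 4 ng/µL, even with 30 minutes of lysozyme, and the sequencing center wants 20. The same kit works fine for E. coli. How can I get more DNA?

Incomplete lysis is the likeliest cause, because Listeria's wall is fairly lysozyme resistant. Pellet 2 to 3 mL of BHI overnight and resuspend in 180 µL of 20 mM Tris pH 8, 2 mM EDTA and 1.2% Triton X-100, with fresh lysozyme at 20 mg/mL and about 50 U of mutanolysin. Incubate for an hour at 37 °C, then 30 minutes at 56 °C with proteinase K and the kit's lysis buffer.

If it stays cloudy, or you have no mutanolysin, bead beat with 0.1 mm beads for two 30-second bursts, cooling between them. That suits Illumina, but for long reads, extend the digestion and use log-phase cells.

Elute in 50 µL of warm 10 mM Tris, pass it through the column again, and measure by Qubit.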